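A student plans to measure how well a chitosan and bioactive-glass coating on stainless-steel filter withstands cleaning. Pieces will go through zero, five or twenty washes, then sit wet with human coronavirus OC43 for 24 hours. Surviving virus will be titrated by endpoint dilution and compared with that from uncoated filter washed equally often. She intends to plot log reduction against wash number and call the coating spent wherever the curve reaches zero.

**1. How does each point on her curve arise, and what would zero mean?**

Each point is the difference between the losses on two surfaces. Bare steel filter lowers recoverable OC43 by about 4.5 log over a wet day, compared with under 1 log on plastic, and endpoint titration will register that loss too. Zero means only that the coated piece matches steel. Even an intact coating could score there, and this kind most likely has some wet activity that the comparison conceals.

**2. What should she run and calculate?**

For each wash count, she should prepare triplicate 5 × 5 cm coated and bare pieces, with three sterile plastic Petri dishes in the same run. Each receives 400 µL of stock, at 10⁸ focus-forming units/mL or its endpoint equivalent, under 4 × 4 cm film. Incubation lasts 24 hours at 25 °C and over 90% humidity. Extra bare pieces are recovered immediately.

In mean log₁₀ titres per cm², immediate recovery minus plastic is natural decay, and plastic minus bare is the substrate's effect. Bare minus coated is the standard reduction. Plastic minus coated is the whole article's reduction, which she must mark as departing from ISO 21702. That last figure cannot prove durability, since a piece stripped back to steel could still score highly.

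**3. What if bare filter falls far below plastic?**

She should report both references and can try a drying exposure. She leaves 75 µL of the same stock on 2.5 × 2.5 cm squares in a safety cabinet for 3 hours at room temperature, then recovers it with four 500 µL washes of medium. Such coatings beat steel by about 2 log on drying, which establishes no wet benefit. Steel may be inactive in this test, so she should check that it matches plastic. She should drop her zero rule and claim a lasting benefit only for the wash counts and exposures at which coated pieces beat bare ones.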